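Dear student,

A hasty reader of hydrolysis kinetics would think a dimethylaminoethyl acrylate polymer safe in mild acid, since simple base-catalysed reactions slow tenfold with each pH unit. Its side chains actually come off much faster than that predicts, probably because bulk pH misdescribes life among crowded amino groups.

The error can run the other way. Analysts who know that copper powder degrades certain pesticides may shun copper granules for removing sulfur, although coarse, rinsed granules preserve them well in solvent, probably thanks to their smaller surface. Either prediction leans toward the material on which the rule was learned. Now to your plan.

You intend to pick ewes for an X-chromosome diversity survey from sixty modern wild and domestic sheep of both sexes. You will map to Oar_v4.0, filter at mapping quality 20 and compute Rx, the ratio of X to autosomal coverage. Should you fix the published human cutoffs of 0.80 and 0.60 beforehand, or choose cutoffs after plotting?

Fixing them beforehand sounds rigorous, but imports another species' typical values. Humans are your simple reaction, and sheep your polymer. The analogy cannot tell you the direction, so you need to know that on this assembly ewes average about 0.74 and rams 0.42, possibly because the reference is incomplete. The human rule would exclude most of the animals you want, however deeply you sequenced.

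Plot first, then. Confirm two modes, locate them by k-means with two groups, and leave an unassigned zone in the gap. Begin by calling XX when the lower 95% confidence bound exceeds 0.65, and XY when the upper bound is under 0.50. Those limits lack independent validation, so compare your calls with any recorded sexes.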